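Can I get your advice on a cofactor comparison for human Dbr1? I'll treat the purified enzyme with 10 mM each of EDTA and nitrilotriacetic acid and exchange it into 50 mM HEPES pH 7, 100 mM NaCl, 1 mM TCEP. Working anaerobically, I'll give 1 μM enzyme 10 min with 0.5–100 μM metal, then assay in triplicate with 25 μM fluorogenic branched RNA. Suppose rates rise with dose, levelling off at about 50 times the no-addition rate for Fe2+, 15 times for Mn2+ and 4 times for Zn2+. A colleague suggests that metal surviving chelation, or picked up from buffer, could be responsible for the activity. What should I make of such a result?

I would start with the chelators, which may leave some tightly bound metal behind, and the HEPES, salt and tubes, which can supply traces. Both sources are equally present in the no-addition sample, so their unaided contribution is already measured. It is about 2% of the Fe2+ plateau, 7% of the Mn2+ plateau and 25% of the Zn2+ plateau. It cannot explain a dose-dependent rise.

Could the additions bring in the active metal? A 0.1% iron impurity in 100 μM zinc would supply 0.1 μM, which is appreciable against 1 μM enzyme. However, it would have to compete with a thousandfold excess of zinc, and simple accumulation of an impurity would tend to keep raising the rate instead of levelling off. I think that is unlikely with pure salts.

I also wonder about cooperation, because Dbr1 has two metal sites. Added metal could complete an enzyme that retains one ion, which the blank would miss. That could matter for the small zinc effect, equivalent to only about 6% of the iron-induced increase. Even then, the added metal would be causing the activation, and the uncertainty would concern what occupies the other site.

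I would take the result as real activation by added metal, with Fe2+ most effective, followed by Mn2+ and then weakly by Zn2+, under these conditions. Residual metal plausibly explains the baseline, but not the 50-fold rise. Elemental analysis of the stripped and reconstituted enzyme would be needed only to go further and assign metal composition, and the ranking alone does not identify the cofactor used in cells.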